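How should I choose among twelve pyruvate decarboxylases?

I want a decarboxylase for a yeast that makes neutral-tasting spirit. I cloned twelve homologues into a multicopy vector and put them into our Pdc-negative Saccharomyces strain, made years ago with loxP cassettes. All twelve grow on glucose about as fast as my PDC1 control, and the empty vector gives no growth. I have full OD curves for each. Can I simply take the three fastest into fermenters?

Not yet. First find out whether PDC1 brings your strain anywhere near wild-type growth. If another defect limits the host, weak and strong enzymes all reach the same ceiling, and your top three may be noise.

1. Read the construction records. Repeated Cre-loxP recycling can rearrange chromosomes even when every deletion checks out. If that is the history and editing is routine for you, begin rebuilding now.

2. Run the decisive control. Grow the wild-type parent, the empty-vector host and the PDC1 rescue in your assay medium. Fit µ as the slope of ln(OD) against time during exponential growth. Recovery is µ(PDC1 rescue)/µ(wild type).

3. Distrust the host if recovery is low and unlike enzymes grow alike. About a third is worrying, while about two thirds can be workable. Neither is a cutoff, because expression and plasmid burden also count. A host that recovers well and separates strong from weak enzymes can stay.

4. Otherwise, rebuild with Cas9 in a healthy parent, ideally your production strain. Delete PDC5 and PDC6, plus ARO10 since aroma matters to you. Remove PDC1 last, maintain the cells on ethanol and glycerol, and cure the guide plasmids. Leave the thiamine regulator THI3 intact. Repairing one suspect gene in the old strain may not lift its ceiling.

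5. Repeat the controls and retest all twelve. If they still cluster, measure activity in extracts to learn whether the enzymes are similar or growth is insensitive to their differences.

6. Measure ethanol and by-products before choosing. A slower grower may give better yield and less aromatic fusel alcohol.

The evidence behind this advice is limited, and rearrangement is a plausible cause rather than a proven one. Running the same plasmids in both hosts will show whether yours was hiding differences. Recheck the order if you move to low copy number.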